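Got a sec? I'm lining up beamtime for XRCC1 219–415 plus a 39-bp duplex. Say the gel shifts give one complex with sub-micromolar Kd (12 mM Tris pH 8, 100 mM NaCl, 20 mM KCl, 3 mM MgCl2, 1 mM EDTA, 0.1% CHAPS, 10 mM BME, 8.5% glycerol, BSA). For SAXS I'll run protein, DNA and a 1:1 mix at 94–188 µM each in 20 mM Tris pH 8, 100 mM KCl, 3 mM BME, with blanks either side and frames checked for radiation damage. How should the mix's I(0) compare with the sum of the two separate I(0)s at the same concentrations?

I(0) scales with number concentration times the square of each particle's excess electrons. Your protein is about 22 kDa and the DNA about 24 kDa, but DNA has nearly twice the contrast per mass, so call their amplitudes 1 and 2. Separately they give 1 + 4 = 5, whereas a 1:1 complex gives 3² = 9.

Could changing buffer cost you the complex? The pH is the same and the ionic strength similar. Dropping magnesium usually tightens electrostatic binding a little, and losing CHAPS and glycerol is unlikely to shift it much. You're also about a hundredfold or more above Kd. At 1 µM Kd you'd have at least 90% bound, and even weakening it to 10 µM leaves roughly 70–80%. Affinity would have to fall around fiftyfold or more to leave half unbound, and these changes give no reason to expect that.

So the mix should be mostly complex, with an I(0) roughly 1.7–1.8 times the sum of the separate values across your concentration range.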